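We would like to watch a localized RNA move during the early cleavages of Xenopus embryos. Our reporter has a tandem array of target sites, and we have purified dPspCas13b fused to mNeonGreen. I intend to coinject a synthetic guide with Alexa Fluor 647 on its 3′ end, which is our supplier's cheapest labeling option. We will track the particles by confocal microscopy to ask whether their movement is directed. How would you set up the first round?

Spend the first round comparing guide designs, led by one with the dye on the 5′ spacer end and a native repeat. Your cheap option labels the direct repeat. In zebrafish embryos, Cy3 in that position eliminates RNA labeling by dPspCas13b, while Cy3 on the spacer end works. Alexa Fluor 647 in a frog might behave differently, but with only the 3′ version you could not tell a bad design from a bad spacer.

Choose one spacer and obtain it in three forms: 5′-labeled, 3′-labeled and unmodified. Inject sibling embryos with equal amounts of protein, reporter and guide, and image them at the same stage with the same settings.

Measure spot signal-to-noise in mNeonGreen, which all three groups share. A far-red spot shows where the dye is, without showing that it has found your RNA. Then fix embryos and check the protein spots by single-molecule FISH in a free channel.

If all three are weak, try more spacers. Buy small amounts now, and reserve the bulk order for the design with the clearest confirmed spots.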